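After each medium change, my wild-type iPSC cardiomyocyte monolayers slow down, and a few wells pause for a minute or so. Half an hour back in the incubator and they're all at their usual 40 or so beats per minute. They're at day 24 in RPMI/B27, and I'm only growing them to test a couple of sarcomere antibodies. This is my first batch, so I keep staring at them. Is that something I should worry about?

No, that's normal. Beating rate is very sensitive to temperature, and a plate cools quickly in the hood. RPMI also drifts alkaline as it loses CO2, and the fluid movement itself can briefly unsettle a monolayer. Recovering to about 40 beats per minute within half an hour is just what healthy day 24 cells do, and the pauses won't affect your staining.

Keep feeding every two or three days with an aliquot warmed to 37°C, pipetting gently down the wall and handling one plate at a time. I'd only investigate if wells stayed still into the next day, the sheet began peeling, or you saw cloudy medium or a sharp rise in floating cells.

They're already old enough to test your antibodies, so you can go ahead whenever you like:

- Replate some onto Matrigel-coated coverslips or imaging plates at roughly 30,000 to 50,000 cells per square centimetre, since sarcomeres are much easier to see in well-spread cells. Include ROCK inhibitor for the first day, then allow five to seven days for the myofibrils to reorganize.
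- Fix in 4% paraformaldehyde for 10 to 15 minutes at room temperature, permeabilize in 0.1 to 0.2% Triton X-100 for 10 minutes, and block in 3% BSA for an hour.
- Try each primary overnight at 4°C at the suggested dilution and twofold either side. Include a secondary-only control and, if you can borrow one, a proven alpha-actinin antibody.
- Look for regular striations just under 2 micrometres apart with a 40x or 60x objective.

Keep a spare coverslip for cold methanol fixation, which suits some epitopes better. Also check which isoforms your antibodies recognize. These cells are still immature, so a good antibody against an adult form such as cardiac troponin I may stain only weakly.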